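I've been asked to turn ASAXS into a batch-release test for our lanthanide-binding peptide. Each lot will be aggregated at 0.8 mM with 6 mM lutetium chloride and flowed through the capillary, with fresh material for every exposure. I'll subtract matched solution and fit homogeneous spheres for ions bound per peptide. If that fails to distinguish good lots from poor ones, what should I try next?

Beam damage is what everyone will suggest, but continually replacing the sample should keep it from building up.

I'm more bothered that I'd be grading one component by a sum over several. When a bystander supplies most of a signal, the target looks abundant and its changes barely register. This happens with dye-labelled virus-like particles, where a minority of stray vesicles can hold nearly all the dye.

My bystander is probably excess lutetium chloride gathered within the aggregates, which no peptide-free blank would contain. A weak lot could then appear to bind generously, and I'd pass it.

So I'll change the model before collecting more frames. A uniform sphere awards all the lutetium to the peptide, and can give ten times the real figure. I'll fit three ingredients, namely complex, separate salt and water, and score each lot on the complex's ratio only. I'll also step that ratio through fixed values, refitting the rest. If chi-squared barely moves, the release test should instead use washed pellets, with ICP-OES for metal and ultraviolet absorbance for peptide.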